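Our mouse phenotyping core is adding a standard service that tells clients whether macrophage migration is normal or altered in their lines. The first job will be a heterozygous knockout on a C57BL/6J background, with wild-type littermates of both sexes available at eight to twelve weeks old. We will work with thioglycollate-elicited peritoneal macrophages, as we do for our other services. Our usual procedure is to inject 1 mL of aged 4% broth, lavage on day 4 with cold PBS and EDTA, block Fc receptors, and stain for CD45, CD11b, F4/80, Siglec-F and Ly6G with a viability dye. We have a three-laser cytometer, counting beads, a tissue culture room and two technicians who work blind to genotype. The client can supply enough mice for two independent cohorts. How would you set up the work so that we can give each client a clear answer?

Your usual procedure will count elicited macrophages well, but that count cannot tell a client whether migration is normal. Most day 4 macrophages derive from recruited monocytes, so their number also reflects monocyte supply, differentiation, survival and how readily they detach during lavage. A line with fewer circulating monocytes could look just like one whose cells move poorly, and slower entry could be masked by longer retention. A second cohort would simply reproduce that ambiguity.

The other obvious worries are largely covered. Siglec-F and Ly6G exclude eosinophils and neutrophils, beads give absolute counts, and littermates and blinding deal with background and handling. Broth potency varies, but that should affect both genotypes equally within a cohort. A heterozygote may have only a small defect, which matters for how confidently you can call it normal.

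Testing equal numbers of harvested cells over a few hours removes supply from the comparison and leaves little time for proliferation. The remaining risk is that cells which attach or survive poorly would also appear to migrate less, so the readout needs to be expressed relative to the cells that stay attached and alive.

I would keep your harvest and panel, and base the service on a transwell assay. Seed equal numbers of viable macrophages from each mouse on 8 µm inserts, with and without C5a below, for about four hours. Count F4/80-positive cells on the underside, and divide by the live, attached macrophages in a parallel well. Start with about eight mice per genotype in each cohort, balanced by sex, and analyze by mouse with cohort as a block. Report the mutant-to-wild-type ratio as altered if its 95% interval excludes one, normal if it includes one and lies within preset limits such as 0.75 to 1.33, and otherwise inconclusive. Label the verdict as migration toward C5a, and list peritoneal counts separately as accumulation.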